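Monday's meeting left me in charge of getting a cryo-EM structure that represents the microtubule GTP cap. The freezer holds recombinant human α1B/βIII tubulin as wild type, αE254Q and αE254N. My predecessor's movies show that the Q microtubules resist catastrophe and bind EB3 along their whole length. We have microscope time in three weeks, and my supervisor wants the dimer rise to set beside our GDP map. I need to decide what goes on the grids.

Those movies tempt me, but stability and EB3 binding do not establish fidelity. Pure Q elongates and nucleates too fast, grows curved, and would give me about 0.8 Å of expansion where the best mimic gives 1.7 Å.

So Q becomes my minority ingredient: 2 µM Q, 8 µM N and 1 mM GTP. Holding total tubulin constant, I will adjust the ratio until plus ends keep pace with wild type. Then I will check things I never tuned, namely nucleation, stiffness and a 13-protofilament majority, before freezing undecorated microtubules.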